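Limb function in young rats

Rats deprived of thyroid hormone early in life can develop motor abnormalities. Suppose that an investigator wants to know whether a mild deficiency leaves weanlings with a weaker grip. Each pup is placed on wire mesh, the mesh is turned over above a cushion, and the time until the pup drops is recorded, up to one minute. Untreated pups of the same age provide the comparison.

Most people would first compare mean times and read similar means as similar strength. Mesh, however, lets a weak animal stay up by keeping still, hooking its hind feet and winding its tail around a wire. Its time can equal that of a healthy pup that climbs throughout, however many pups are tested.

Film the first animals and score movement, hooking and tail wrapping. If the groups hold on differently, or most last the minute, move to a single rod fixed between posts above padding. Give three trials of up to 60 seconds. Record fall time, lifting of the hind feet, travel and arrival at a post, which counts as success. Compare groups trial by trial. A capable animal typically pulls its hindquarters up and moves along, while an impaired one dangles.

This approach rests on limited experience in mice, where the rod is 3 mm thick. For rats, choose one too narrow to walk on, and confirm that most controls manage it after practice. Failure may reflect coordination or trunk control as well as strength.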